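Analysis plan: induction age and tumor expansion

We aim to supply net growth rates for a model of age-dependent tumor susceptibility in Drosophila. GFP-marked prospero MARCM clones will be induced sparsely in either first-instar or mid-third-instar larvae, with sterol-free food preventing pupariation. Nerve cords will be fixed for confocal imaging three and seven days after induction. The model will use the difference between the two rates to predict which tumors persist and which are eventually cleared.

Rates will be based on Miranda counts. Many late-induced neuroblasts turn quiescent-like and lose GFP within a week, whereas early clones usually keep growing. GFP counts could therefore inflate the age effect and yield a negative rate that falsely predicts clearance.

We will stain for Miranda, GFP, DNA and phospho-histone H3. With GFP hidden, scorers will count all cells in each contiguous cluster of supernumerary Miranda-positive cells throughout the cord. Normal neuroblasts will be excluded by position, using age- and diet-matched controls.

For each group, the daily rate will be r = ln(N7/N3)/4, where N3 and N7 are mean cluster neuroblasts per cord on those days. Intervals will come from resampling animals, with and without ambiguous cells. The GFP-positive fraction will be reported separately for every group and day.

Because cluster membership has not been verified by lineage tracing, we will require cluster-free uninduced controls and agreement with GFP in young clones. Clearance will enter the model only if Miranda counts decline and direct assays support death or differentiation.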